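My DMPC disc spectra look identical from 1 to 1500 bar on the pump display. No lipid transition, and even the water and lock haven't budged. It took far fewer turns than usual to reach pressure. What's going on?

Pressure almost certainly isn't reaching the sample. Fewer turns means you're compressing a smaller volume, so the pump and gauge are cut off from the cell. The likeliest cause is a closed valve, followed by a blocked or kinked line, then a stuck separator piston if you have one.

Wind the pump back to zero before opening any valve, or the cell could take a sudden 1500 bar. Then check the valves and retry at 200 to 300 bar, looking for the usual turn count and a lock shift.

If nothing changes, vent and move the cell behind a shield, treating it as still pressurised. Once it is confirmed depressurised, disconnect the line and pump gently. No drips means the line needs replacing, while free flow points to the cell inlet or piston.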